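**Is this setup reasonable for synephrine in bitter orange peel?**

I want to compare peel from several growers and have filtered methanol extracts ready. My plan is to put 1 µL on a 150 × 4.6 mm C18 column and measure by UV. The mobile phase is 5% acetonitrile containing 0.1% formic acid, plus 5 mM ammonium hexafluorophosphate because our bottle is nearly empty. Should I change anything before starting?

Order more salt and use about 20 mM. Your polar base depends on that chaotropic anion for retention. When it is scarce, a methanol injection can produce misshapen peaks that differ between runs, even at less than a thousandth of the void volume. Put the extracts into mobile phase too, if you can. If you are stuck with both methanol and low salt, try 0.5 µL. These amounts come from limited experience with nicotine, so inject your richest extract about six times and check that the whole peak profile repeats.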